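Interpreting an absence of killing

The brightest cells in a transport assay carry the most fluorescent cargo, and are often discarded. Yet they are where depleting the export protein SEC23A clearly slows delivery to the surface. Dim cells barely suffer, probably because a sister protein copes with their smaller load.

In resting sensory neurons, a peptide that frees a sodium channel from its anchor does nothing obvious. After sensitization it lowers the current, probably because newly delivered channels depend on anchoring. Each negative result holds only for the undemanding state that was examined.

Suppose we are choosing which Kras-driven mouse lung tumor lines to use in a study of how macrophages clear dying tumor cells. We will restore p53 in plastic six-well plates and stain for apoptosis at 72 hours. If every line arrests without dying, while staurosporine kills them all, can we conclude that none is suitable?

That would extend a negative from one pared-down setting to the animal, where responses may draw on cues that the test lacked. The plates correspond to the dim cells, and useful lines could be rejected. Staurosporine shows that death is detectable, but not that this culture lets p53 cause it.

Such lines can show only arrest on plastic, although p53 also triggers apoptosis in Matrigel and in tumors. No particular load or signal is known to be responsible, so change the whole format. Experience elsewhere is mixed, so check before rejecting a line.

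1. Seed each line in 3:2 Matrigel and medium, and on plastic.
2. After 48 hours, begin restoration or vehicle treatment.
3. Measure dead fraction and cleaved caspase-3 72 hours later.
4. Shortlist lines in which both rise in 3D, provided death extends beyond the centers of large colonies.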